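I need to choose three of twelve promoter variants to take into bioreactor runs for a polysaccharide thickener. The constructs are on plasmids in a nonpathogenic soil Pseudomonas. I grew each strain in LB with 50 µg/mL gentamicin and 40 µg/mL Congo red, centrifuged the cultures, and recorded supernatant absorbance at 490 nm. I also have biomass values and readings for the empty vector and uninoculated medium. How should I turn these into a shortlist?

A supernatant reading counts all dye that pellets as bound, whatever brought it down. Gentamicin can precipitate Congo red, so your values may mix polymer production with precipitation, compressing or distorting the gaps between promoters. Your uninoculated medium cannot reliably separate the two, since cells may affect how much precipitates. I would repeat the screen before booking reactors.

Raise the starters with gentamicin, then spin them down and replace the medium with plain LB. Inoculate at OD600 0.05, with no gentamicin in any assay culture or control. Incubate dye-free cultures and sterile dye medium alongside. Disperse any pellicles, clear at 14,000 × g for five minutes, and read as before.

Compute percent bound as 100 × [1 − (culture with dye − culture without dye)/sterile dye medium]. Normalize to biomass where growth differs, and advance the three variants that most exceed the empty vector across replicates. Before rejecting any, compare its endpoint colony counts with and without gentamicin, because plasmid loss can make a strong promoter look weak.

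The size of the precipitation error is not established. Incubating and spinning sterile dye medium with and without gentamicin will show it in your medium, though that will not repair the old readings.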